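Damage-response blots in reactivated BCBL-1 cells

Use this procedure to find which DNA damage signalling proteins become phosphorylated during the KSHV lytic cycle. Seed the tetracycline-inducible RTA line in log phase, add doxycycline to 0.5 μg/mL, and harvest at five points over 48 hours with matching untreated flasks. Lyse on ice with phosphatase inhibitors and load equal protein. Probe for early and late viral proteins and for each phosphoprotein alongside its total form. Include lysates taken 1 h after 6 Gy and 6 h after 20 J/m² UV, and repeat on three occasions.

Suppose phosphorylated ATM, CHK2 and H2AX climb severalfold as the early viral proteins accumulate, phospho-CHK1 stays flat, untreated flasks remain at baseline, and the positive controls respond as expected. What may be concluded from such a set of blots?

An induced cell meets doxycycline first, makes RTA within hours, and then accumulates early viral proteins. Since untreated cells never see the drug, doxycycline itself could in principle account for the difference. It would, however, have to cause severalfold ATM activation at roughly 1 µM, a routine induction dose. Mitochondrial effects are possible at that level, but substantial DNA damage signalling is unlikely. Treating parental cells would confirm this, though the interpretation does not hinge on it.

Later, some lytic cells begin to die, and apoptotic DNA fragmentation can phosphorylate H2AX. That could inflate the last samples, but it poorly explains a coordinated rise alongside early proteins. Meanwhile, the baseline untreated flasks argue against crowding or harvest stress, and cold lysis with phosphatase inhibitors preserves the signalling state.

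The blots therefore support the conclusion that lytic reactivation activates ATM–CHK2 signalling and H2AX phosphorylation, beginning around the early phase. Because the UV control shows that phospho-CHK1 can be detected, its flat signal indicates no appreciable activation of CHK1 at the sampled times. These population averages do not establish that DNA breaks are present, that viral DNA synthesis is the trigger, or that ATR is inactive towards every substrate.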